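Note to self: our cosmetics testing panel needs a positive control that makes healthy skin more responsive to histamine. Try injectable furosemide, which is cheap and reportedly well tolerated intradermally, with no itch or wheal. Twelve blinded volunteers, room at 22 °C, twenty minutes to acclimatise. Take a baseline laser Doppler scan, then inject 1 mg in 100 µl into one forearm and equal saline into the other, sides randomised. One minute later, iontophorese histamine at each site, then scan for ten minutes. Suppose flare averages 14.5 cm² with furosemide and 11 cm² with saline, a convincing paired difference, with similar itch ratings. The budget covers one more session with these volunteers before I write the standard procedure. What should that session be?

The furosemide arm shows an extra 3.5 cm² of flare with no extra itch. Laser Doppler responds to moving red cells, so that area is simply skin whose perfusion exceeds a threshold. Anything that dilates vessels can enlarge it, whether or not the skin has become more responsive to histamine.

Room temperature, acclimatisation and differences between arms are reasonably covered by your paired, randomised design. Needle trauma, injected volume and iontophoresis current are the same on both sides. Similar itch ratings say little either way, because itch is noisy in twelve people.

What remains unmatched is the injected solution. Furosemide at 10 mg/mL may relax vessels directly, and the injectable formulation is alkaline, which could provoke a spreading axon reflex. Neither effect needs to produce itch or a wheal, so good tolerability does not exclude them. Your baseline was taken before injection, and histamine followed only a minute later, so any flare from the solution itself has been credited to histamine.

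Repeating the comparison would reproduce that ambiguity, and a dose series could too. The missing observation is what the injection does over the same period without histamine.

Use the session to give each volunteer four randomised, well separated sites, two per forearm, crossing furosemide or saline with histamine or histamine-free vehicle iontophoresis. Keep the dose, current and timing unchanged. Ask whether histamine adds more perfusion over furosemide alone than it adds over saline alone. Make integrated flux above baseline the main measure, because two independent increases can push skin over an area threshold and look like synergy. Write furosemide into the procedure only if that histamine increment is clearly larger. Results on whether such injections cause a flare of their own differ between labs, but I think it more likely than not that the injection's own effect explains much of your difference, and I am very sure the present result cannot yet qualify it as a positive control.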